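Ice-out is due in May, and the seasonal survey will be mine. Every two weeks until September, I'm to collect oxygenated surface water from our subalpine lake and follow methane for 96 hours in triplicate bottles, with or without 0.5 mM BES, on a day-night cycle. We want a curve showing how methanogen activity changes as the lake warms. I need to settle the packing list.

Filters and RNA preservative must come on every trip. In such water, roughly every third incubation makes more methane with BES than without, and one lake's response varies between dates. A curve of control minus BES could therefore pass off changing stimulation as methanogen seasonality.

I'll assay mcrA and methanogen 16S rRNA genes and transcripts at hours 0 and 96, because early expression can fade. Dates with reduced or unchanged production will need that evidence before I call methanogens active or idle. Dates with increased production will be plotted as stimulation, with no methanogen share attached.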